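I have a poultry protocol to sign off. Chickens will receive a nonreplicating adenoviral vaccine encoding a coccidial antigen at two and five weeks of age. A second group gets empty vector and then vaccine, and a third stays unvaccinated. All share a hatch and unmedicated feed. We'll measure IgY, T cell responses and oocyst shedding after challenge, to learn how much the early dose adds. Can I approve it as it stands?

The second group is meant to show life without the early dose, yet it gets an early look at the very particle that must later vaccinate it. A placebo that the body can remember may change how the real treatment works, most obviously by prompting defenses against it.

If the empty vector does that in these birds, their week-five vaccination will underperform. We'd attribute their lower titers and heavier shedding to the lack of a prime, and overestimate the need for one. The unvaccinated birds wouldn't expose the mistake, because they say nothing about what one unhindered dose achieves.

What I know comes from adenovirus type 5 in mice, where previous exposure usually leaves antibody and CD8 responses to an encoded antigen reduced or absent. Occasionally antibodies go up, as with fiber-displayed epitopes or, inexplicably, Friend virus antigens. Different labs get different answers, and chickens may differ again, so I have grounds for a check and no more.

I'll send the protocol back, because it assumes that empty vector is neutral. It needs birds given buffer at two weeks and vaccine at five, with the same vaccine dose and route, as the primary comparator for the two-dose group. The unvaccinated birds should get buffer on both days. I'll keep the empty-vector group and confirm its exposure by measuring anti-vector antibodies. Its difference from the new group should reveal any effect of the vector itself, and I'll ask for that separately for log IgY titer, T cells and shedding, each with a confidence interval and a two-sided test.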